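When a cursor is rotated away from the hand that guides it, reaches become more variable for a while, probably because planning gets noisier. A model with constant noise still follows the average learning curve, but charges too much of the scatter to execution.

Similarly, the halves of a sliced brain can correspond to different MRI depths, probably through slippage under the knife. An alignment program denied enough freedom in depth distorts the image sideways to improve the match.

Both fits use the freedom they have to imitate the freedom they lack.

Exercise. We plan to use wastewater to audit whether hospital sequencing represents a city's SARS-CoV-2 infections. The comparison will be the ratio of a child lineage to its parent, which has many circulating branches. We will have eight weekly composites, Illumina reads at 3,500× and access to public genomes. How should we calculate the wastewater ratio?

Solution. The categories are close together and varied within, so a model that makes each uniform must express their variety by changing their amounts. One barcode per lineage is the counterpart of constant noise or restricted depth, and the ratio gives way as execution noise and sideways position did. If parental branches share the child's mutations, the child can read high, and we would wrongly accuse the hospitals of undersampling it. Other genomes could reverse the error.

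This misallocation survives deep sequencing and escapes bootstraps, so give the fit individual genomes to choose from. Supply WEPP with reads, primer positions, a reference and the full mutation-annotated tree covering those weeks. Fit about 5,000 candidate haplotypes, merge those below 0.5% into their nearest candidate, and refit. Then sum by lineage and take the ratio.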